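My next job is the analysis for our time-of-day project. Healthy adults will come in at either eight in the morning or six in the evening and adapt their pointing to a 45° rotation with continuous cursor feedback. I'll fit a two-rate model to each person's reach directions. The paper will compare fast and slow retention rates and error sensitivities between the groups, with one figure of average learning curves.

Is the ordinary fit enough for this? It assumes that planning and execution noise stay the same size all session, and in this task residual variance goes up as people learn. That would matter if I had to say how much variability comes from each source. I would then examine residual variance and lag-one autocovariance around onset, and let planning noise vary if both went up.

But when I go through what the paper needs, I find two retention rates, two error sensitivities and a mean curve. They describe how much people keep from one trial to the next and how strongly they correct a miss. No noise estimate enters the morning versus evening comparison, and constant noise serves well enough for all these quantities.

So each state will update as usual, with its next value equal to retention times its current value plus sensitivity times error. I'll check that the fitted curves follow the group averages, as I would for any fit. I'm going ahead with constant noise and comparing the four learning parameters between the groups.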